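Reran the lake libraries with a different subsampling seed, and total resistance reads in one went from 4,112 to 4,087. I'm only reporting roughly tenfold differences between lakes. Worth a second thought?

No, that is a 0.6% change, well within the roughly 64 reads of sampling noise expected on a count of 4,100, and irrelevant to tenfold differences. Keep either run, record the seed and carry on.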